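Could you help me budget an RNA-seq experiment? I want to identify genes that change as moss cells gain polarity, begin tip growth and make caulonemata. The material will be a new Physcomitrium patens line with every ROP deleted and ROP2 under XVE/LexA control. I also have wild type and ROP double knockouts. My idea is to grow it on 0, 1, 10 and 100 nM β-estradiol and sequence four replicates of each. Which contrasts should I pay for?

Find the doses that produce those states before buying libraries. The processes need different total amounts of ROP, and all three can return below 1 nM, with as little as twofold between states. Your induced samples could all be past the transitions you care about.

1. Prepare a pilot at 0, 0.02, 0.2, 0.4 and 0.9 nM, plus 1 µM, which some lines require to be fully induced. Add estradiol in DMSO after autoclaving. Put wild type on solvent and on 1 µM.

2. One workable start is to preculture on 1 nM so that you can isolate protoplasts. Give them two days on PRMB, then transfer to BCDA at the pilot doses.

3. Five days after isolation, record cell shape, length and caulonema frequency. Move colonies to ammonium-free BCD at unchanged doses and count gametophores at four weeks from isolation. Make sure the uninduced ones look null again.

4. Order the processes by the dose at which each appears. Trust the microscope here, since transcripts can be barely detectable through 0.4 nM while the plants differ clearly. If low doses give different states, try extra concentrations near the changes first.

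5. Compare both phenotype and RT-qPCR at 0.9 nM and 1 µM before deciding that the response has levelled off or failed. If the higher dose adds expression or rescue, fill in the range from 1 nM to 1 µM.

6. Divide transgene abundance by the sum of all wild-type ROP transcripts. At roughly one half, expect plants like your double knockouts, with surplus caulonemata. More inducer may still leave you short of the family total. Check this ratio in any stunted culture, because about thirtyfold excess also harms growth, and a strong line can get there at 1 nM.

Then spend your four replicates on the uninduced control and one dose per distinct state, and contrast neighbouring states.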